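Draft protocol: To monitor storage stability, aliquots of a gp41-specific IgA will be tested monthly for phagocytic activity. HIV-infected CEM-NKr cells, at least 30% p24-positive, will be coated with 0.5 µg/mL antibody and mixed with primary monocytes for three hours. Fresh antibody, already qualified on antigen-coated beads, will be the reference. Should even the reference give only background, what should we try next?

Comments: The reference was qualified on tiny particles but will be judged on whole cells. Easy uptake of a small object doesn't guarantee that a large one can be enclosed. Here the targets are bigger than the monocytes, so you might discard sound antibody as spoiled.

CEM-NKr cells can give no measurable phagocytosis, probably for that reason, while smaller primary CD4+ T cells work. The record across laboratories is mixed, so test the target first.

1. Activate negatively selected CD4+ T cells with phytohemagglutinin for 48 hours.
2. Use them three to four days after infection, at 10–40% p24-positive.
3. Titrate the reference from 0.05 to 1 µg/mL on both targets, with isotype controls.
4. Adopt primary targets for the monthly tests unless the line matches them.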